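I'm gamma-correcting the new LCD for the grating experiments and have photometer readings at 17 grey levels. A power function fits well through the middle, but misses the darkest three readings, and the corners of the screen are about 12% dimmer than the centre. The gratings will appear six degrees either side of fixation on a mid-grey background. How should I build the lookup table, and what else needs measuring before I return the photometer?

Build the table by interpolating your measurements, since LCDs often don't follow a power law. The miss at the dark end is probably backlight leakage, which a fitted offset would largely absorb. Fit a monotonic interpolator, such as PCHIP, and invert it to find the grey values giving equally spaced luminances from measured black to white. Set the background halfway in luminance. The darkest levels matter only near full contrast.

Corners 12% dimmer are ordinary. What matters is the two grating positions, so measure there from the participant's eye position, with patches on the mid-grey background. A few percent difference is harmless because proportional dimming preserves contrast. If the curves differ in shape, use a correction for each side.

Before returning the photometer, warm up the screen for 30 minutes, turn off dynamic contrast, automatic brightness and local dimming, and take 33 or more levels under testing lighting. Then load the table and remeasure through your experiment software, aiming for linearity within 1 to 2%, particularly around mid-grey. Check that mean luminance stays constant with your finest grating, at both orientations and moving if relevant. Measure red, green and blue separately too, and record all monitor settings.

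For contrast thresholds, you will need dithering or 10-bit output, as one 8-bit step near mid-grey changes luminance by about 1%.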